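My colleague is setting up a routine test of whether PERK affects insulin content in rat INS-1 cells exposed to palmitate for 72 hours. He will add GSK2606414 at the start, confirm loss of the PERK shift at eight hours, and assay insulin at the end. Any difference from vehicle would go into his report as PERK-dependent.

Eight hours cannot vouch for 72. In Zika-infected human lung epithelial cells, this inhibitor initially spares IRE1α but later partially lowers its phosphorylation. Its selectivity under prolonged palmitate stress is unsettled.

He should blot PERK, phospho-IRE1α and total IRE1α at 72 hours, comparing drug with vehicle. A reduced phospho-to-total ratio means reporting a treatment affecting both sensors, checking earlier times, and testing PERK-null cells for off-target action. He should write "PERK-dependent" only when that endpoint blot shows PERK blocked and IRE1α unchanged.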